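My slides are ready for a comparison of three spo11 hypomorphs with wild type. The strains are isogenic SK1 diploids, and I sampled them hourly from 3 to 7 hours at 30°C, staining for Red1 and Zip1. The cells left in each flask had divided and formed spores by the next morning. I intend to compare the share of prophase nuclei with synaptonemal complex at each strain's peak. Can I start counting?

Choose nuclei in the Red1 channel before you look at Zip1, and count as you planned. This keeps prophase nuclei that failed to synapse in the denominator while excluding cells outside prophase.

Comparisons like yours become misleading when a prolonged block, such as ndt80 deletion, gives certain weak alleles time to catch up. Your cultures went on to divide and sporulate, so they were not held in prophase. The slides you have are suitable.

For each strain, locate the hour when Red1-positive nuclei and synapsis peak, and examine 100 or more nuclei. Record those with lines throughout as full, and others with at least two Zip1 lines as partial. Treat a lone line as negative, because it may be a polycomplex. Divide partial plus full by the Red1-positive total to get the frequency of synapsis. Divide full by partial plus full to describe its completeness.

Then score the neighboring hours. If the order holds, report it as a difference in synapsis among these alleles at 30°C.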